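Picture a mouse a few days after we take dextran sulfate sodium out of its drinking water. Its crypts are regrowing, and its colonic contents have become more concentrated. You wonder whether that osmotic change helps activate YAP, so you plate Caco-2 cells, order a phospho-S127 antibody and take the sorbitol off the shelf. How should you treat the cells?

Use 0.1 M sorbitol for 20 minutes. That matches the roughly 100 mOsm/kg rise in the regenerating colon. Expect less phosphorylation per total YAP and more CTGF and CYR61 message, through OXSR1 and apparently without NLK. The familiar doses, 0.2 M and upward, increase phosphorylation, so they could persuade you that the healing gut inhibits YAP. Not every lab sees the same pattern, so run a series from zero to 0.4 M, including 0.05, 0.1 and 0.2, and see where your cells change direction.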